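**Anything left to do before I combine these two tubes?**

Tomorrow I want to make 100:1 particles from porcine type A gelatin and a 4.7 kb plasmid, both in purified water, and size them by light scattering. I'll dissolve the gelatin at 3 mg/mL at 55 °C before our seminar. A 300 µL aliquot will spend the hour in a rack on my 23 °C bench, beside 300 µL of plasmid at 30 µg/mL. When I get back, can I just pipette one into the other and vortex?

**Best answer**

Yes, you can. The preparation that goes wrong with these ingredients is the one in which DNA is added to gelatin still at 55 °C. At 100:1 in water, that yields particles over double the diameter, and far less uniform, compared with mixing at room temperature or 37 °C.

Your aliquot will have stood on the bench for an hour. A few hundred microliters reaches room temperature well within that time, so both liquids will be at about 23 °C when they meet. The plasmid never encounters hot gelatin, and the combined solution has no cooling to go through. Having used 55 °C earlier to dissolve the powder is normal, and is how the small, uniform particles are made too.

Your amounts are also right. The gelatin tube holds 900 µg and the DNA tube holds 9 µg, which makes 100:1 in a final volume of 600 µL.

After the seminar, pipette the plasmid into the gelatin, vortex at top speed for one minute, and take your size reading as planned.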